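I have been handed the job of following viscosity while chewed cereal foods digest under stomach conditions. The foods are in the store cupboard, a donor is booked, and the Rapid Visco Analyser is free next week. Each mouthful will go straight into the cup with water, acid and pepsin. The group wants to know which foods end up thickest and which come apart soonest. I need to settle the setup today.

A chewed mouthful starts as one cohesive lump in thin liquid. Against a smooth wall, my paddle could simply carry it in circles, delaying breakdown and giving readings that say little about the digest.

I am tempted to trim the paddle to prevent jams, but more room would probably make the dragging worse. The lump needs a fixed obstacle. I will leave the paddle whole and attach three upright plastic baffles, 1 × 1 × 50 mm, evenly around the wall, leaving a gap of about 1 mm. They must clear the paddle and stay attached in warm acid.

I will start with 12.5% solids, pH 3, 37 °C and 120 rpm, recording each second for two hours. I should expect spikes, probably from fragments catching, and I must not smooth them away. Their disappearance gives me a qualitative guide to breakup, while the final baseline gives comparative viscosity.

A quiet trace could also mean a lump is riding along, so I will inspect the paddle in a pilot and wet-sieve the neutralised digest.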